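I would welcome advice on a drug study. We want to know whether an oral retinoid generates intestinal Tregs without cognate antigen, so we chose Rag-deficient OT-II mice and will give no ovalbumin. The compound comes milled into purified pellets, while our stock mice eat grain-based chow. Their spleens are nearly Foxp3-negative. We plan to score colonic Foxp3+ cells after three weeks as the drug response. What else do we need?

First find out what an undosed colon contains. In another ovalbumin-specific line, Rag-deficient DO11.10, mice that have never met ovalbumin can carry a larger Foxp3+ fraction among gut CD4+ T cells than wild-type animals, with none in the thymus and very few in the spleen. Laboratories disagree about this, and OT-II may have no such population, so check it directly.

1. Stain colon, spleen and thymus from untreated mice on chow and on purified pellets. The background is partly dietary, so switching food could lower it and hide a drug effect.
2. Raise the experimental animals on the purified base, ideally from before weaning, and add the compound for only half of them.
3. Calculate the response as treated minus control for each tissue, using cell numbers as well as percentages.
4. Do not use Helios, Neuropilin-1 or DNA demethylation to label cells as thymic. Gut background cells can share that whole profile.
5. If controls contain Tregs, distinguish conversion from expansion by transferring sorted naive Foxp3-negative cells into congenically marked hosts, with and without drug.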